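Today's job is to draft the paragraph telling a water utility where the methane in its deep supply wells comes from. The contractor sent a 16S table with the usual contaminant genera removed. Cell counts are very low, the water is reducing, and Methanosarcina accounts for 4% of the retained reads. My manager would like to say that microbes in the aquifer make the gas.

That explanation needs Methanosarcina to be a resident, and I cannot tell yet. Extraction blanks can contain methanogens, which lists built around bacteria let through, however fitting the water chemistry. I will ask for field and extraction blanks sequenced with the same archaea-detecting primers, then compare exact variants in the unfiltered counts. If ours recur in the wells and are missing from the blanks, I can write "probable residents." Similar representation in blanks means "possible contaminants." Without such controls, I will report their origin as unresolved and leave the gas unattributed.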